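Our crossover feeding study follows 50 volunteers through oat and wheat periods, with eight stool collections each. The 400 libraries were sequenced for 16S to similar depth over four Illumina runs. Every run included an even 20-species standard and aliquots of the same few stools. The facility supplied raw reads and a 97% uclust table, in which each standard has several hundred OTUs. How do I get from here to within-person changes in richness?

Hundreds of OTUs from 20 species, together with the use of uclust, points to processing artefacts that probably inflate your stools as well. Forcing the standard down to 20 with a steep threshold would conceal this. Its species are all abundant, but many gut species are rare, and harsh filtering can cost about half of observed faecal richness.

First, strip out PhiX and anything else that is not 16S, ahead of clustering and chimera detection. Exclude OTUs with just one or two reads study-wide, and set a tentative floor of 0.00005 × total reads on each OTU's summed count.

Next, while blind to diet, list the OTUs kept in every stool and standard at, say, a tenth, half, once and twice that floor. With 400 libraries, an OTU found in just one must reach 2% there. Reduce the floor if believable OTUs abundant in a few stools drop out. It is a convention, and adjusting it takes judgement.

Then diagnose the standards. Make sure the expected species appear, and match the surplus sequences, piece by piece, against their references. Mixed parentage signals chimeras, and sequences shared with stools suggest contamination. If richness is still several times too high, follow up the contamination and reanalyse all four runs with UPARSE, mothur or a denoiser. This is likely to be your biggest improvement.

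Use foreign reads in the standards to estimate index misassignment and carryover. Be wary of faint detections, since leakage from abundant OTUs passes any study-wide floor.

Finally, rarefy to one depth and calculate within-person differences at each cutoff, keeping primers, platform and processing identical. Trust relative changes that persist. Labs disagree about whether light filtering is enough, so use your repeated stools and standards to see how much richness varies between runs at each setting.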